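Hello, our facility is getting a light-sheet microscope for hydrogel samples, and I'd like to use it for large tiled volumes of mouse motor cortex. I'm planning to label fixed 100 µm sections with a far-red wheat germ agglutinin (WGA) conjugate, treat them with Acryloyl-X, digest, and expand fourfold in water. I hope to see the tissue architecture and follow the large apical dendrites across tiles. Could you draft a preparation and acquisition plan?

The main issue is how much label reaches the microscope. WGA signal is poorly retained with standard anchoring, and expansion spreads the remainder over 64 times the volume. Light-sheet imaging can't recover lost label, and inspecting the section before gelation won't reveal the problem.

I would prepare a version anchored through streptavidin acrylamide, which gives brighter signal:

1. Following mild permeabilization, stain for 20 hours at room temperature with biotinylated WGA at 16.7 µg/mL, and wash.
2. Apply streptavidin acrylamide at 20 µg/mL for 20 hours at room temperature, and wash. It has gel anchors of its own and must go in before polymerization. Exclude free biotin, since the dye needs those binding sites.
3. Anchor the tissue proteins with Acryloyl-X, cast the gel, digest and wash.
4. Soak overnight in a biotin-coupled dye, such as ATTO643 biotin at 6 µg/mL. Wash and expand.

Results aren't uniform across labs, and there is no established figure for the gain, so test this before any long acquisition. Alongside it, expand one adjacent section with your far-red conjugate and another taken through all four steps without WGA. That control shows what endogenous biotin and nonspecific binding contribute.

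Record a small stack from each with the same laser power, exposure and sheet settings. Examine the full thickness, because dye-conjugated WGA penetrates only a few tens of micrometers in mildly permeabilized, unexpanded tissue, and this version needs checking too. For a dim core, I would first try thinner sections or longer incubations. Also try following a few apical dendrites. The method shows architecture, but the evidence for tracing major dendrites is limited.

If both stains are weak, go back and check staining and penetration before gelation. If your conjugate shows what you need, tile with it. If it is dim and the streptavidin sample is clearly brighter than both it and the control, tile with the streptavidin preparation.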